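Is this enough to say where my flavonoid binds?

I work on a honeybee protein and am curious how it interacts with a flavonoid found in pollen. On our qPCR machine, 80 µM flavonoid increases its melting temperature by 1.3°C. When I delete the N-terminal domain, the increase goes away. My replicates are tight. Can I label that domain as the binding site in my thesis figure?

Not yet. A detergent clinging to a greasy domain can give that same result just as reproducibly. Melt both constructs with 80 µM CHAPS in matched buffer and solvent, and subtract each vehicle Tm. If the pattern matches your flavonoid's, the melts cannot establish a site. Labs get mixed results here, and detergents can push Tm up or down, so check which way yours moves and how far. Either way, add the label only after an independent assay, such as surface plasmon resonance, shows saturation with sensible stoichiometry.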